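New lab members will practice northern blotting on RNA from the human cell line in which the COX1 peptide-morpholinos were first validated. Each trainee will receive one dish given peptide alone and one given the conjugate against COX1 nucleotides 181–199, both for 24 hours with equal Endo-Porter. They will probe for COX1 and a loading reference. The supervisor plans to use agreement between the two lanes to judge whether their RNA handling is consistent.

1. Read the target position on the tube. A 5′ translation blocker depletes COX1 mRNA in this line and would make matching lanes an unfair standard. The 181–199 conjugate leaves both translation and the message intact, so the usual expectation holds.
2. Extract both dishes together and check RNA integrity, because uneven degradation creates false differences.
3. Load equal RNA masses on a denaturing gel and check the transfer, so that the lanes are comparable.
4. Probe for COX1 away from the morpholino site, then for a nuclear-encoded reference. Keep exposures below saturation so that signal tracks amount.
5. Subtract background, divide COX1 by the reference, and divide the conjugate value by the peptide-only value. The result should be near one.
6. Add no drug control, since nothing here blocks translation. Ribosome inhibitors affect COX1 mRNA differently from lab to lab, so test them locally before using them in other exercises.
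7. Repeat the preparation if the lanes clearly disagree. If they agree within normal blot variation, sign the trainee off.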